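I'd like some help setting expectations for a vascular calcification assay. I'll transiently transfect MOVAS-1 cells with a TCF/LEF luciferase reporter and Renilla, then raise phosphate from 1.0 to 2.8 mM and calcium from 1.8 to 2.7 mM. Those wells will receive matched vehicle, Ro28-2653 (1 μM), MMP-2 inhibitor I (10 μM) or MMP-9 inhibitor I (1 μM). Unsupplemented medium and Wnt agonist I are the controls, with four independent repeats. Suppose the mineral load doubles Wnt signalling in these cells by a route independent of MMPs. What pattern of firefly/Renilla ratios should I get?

I start with a MOVAS-1 cell that has taken up both plasmids and is now moved into 2.7 mM calcium and 2.8 mM phosphate. Over the following hours it meets extra ions and probably small calcium phosphate particles, some of which it takes up. By your assumption, its Wnt signalling doubles. Firefly luciferase accumulates over hours, so a reading after roughly a day or two should catch that response while the plasmids are still well expressed.

Would the cell still be healthy enough to report? This mineral load can cause stress and some death, especially over several days. However, lost cells take both luciferases with them, so the ratio largely cancels the loss. To distort a twofold effect badly, stress would have to shift Renilla expression substantially relative to firefly. That seems unlikely over a short exposure, and the raw Renilla counts would give a warning.

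I also wonder what the inhibitors do to this cell. They may block its gelatinases, but its route to TCF/LEF does not need them. To mimic MMP dependence, a compound would have to cut the ratio by a large fraction through toxicity or luciferase interference. I see no particular reason to expect that at these doses, especially with the medium removed before lysis, and three different compounds are unlikely to share the same artefact.

With unsupplemented medium set to 1, I would expect about 2 for mineral plus vehicle, and about 2 for mineral plus each of Ro28-2653, MMP-2 inhibitor I and MMP-9 inhibitor I, with no consistent reduction relative to vehicle. Wnt agonist I should raise the ratio above baseline by its own margin, confirming that the reporter responds.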